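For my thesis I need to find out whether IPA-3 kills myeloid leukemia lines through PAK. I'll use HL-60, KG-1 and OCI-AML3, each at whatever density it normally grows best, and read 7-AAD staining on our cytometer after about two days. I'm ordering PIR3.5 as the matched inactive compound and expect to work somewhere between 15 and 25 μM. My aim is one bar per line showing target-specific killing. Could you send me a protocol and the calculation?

The usual calculation subtracts death in the inactive analog from death in the inhibitor, which assumes that they share side effects. These two need not. PIR3.5 is only mildly toxic in most leukemia lines, yet at 20 μM for 48 hours it can kill about 90% of HL-60 cells, where IPA-3 kills about 30%. Subtraction would give you a negative bar and tempt you to dismiss IPA-3 as nonspecific. The cause is unknown, so find out whether the gap holds with your own cells and lot.

1. Seed every line at the same density, for example 2×10^5 cells/ml. In some lines, sparser cultures accumulate more IPA-3 per cell.

2. Split one culture of each into matched DMSO, 20 μM PIR3.5 and 20 μM IPA-3. Count dead cells at 48 hours. If you choose another dose, repeat all three treatments there.

3. Check exposure, because equal doses give different amounts of cell-associated drug. IPA-3 is itself fluorescent, so after one hour, read unstained samples with 405 nm excitation and 450 nm emission. Relative exposure is (treated mean fluorescence − untreated mean fluorescence) ÷ cell volume.

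4. Where PIR3.5 stays near DMSO and IPA-3 kills, keep the control. That result does not by itself prove PAK dependence.

5. Where PIR3.5 kills substantially, neither subtract it nor conclude that IPA-3 acts off-target. Check a second lot, then try an unrelated PAK inhibitor and genetic depletion.

6. Before trusting a negative knockdown, confirm that PAK2 phosphorylated at Ser141 falls. In Jurkat cells, siRNA can remove most PAK2 while leaving most of that signal.

For the thesis, draw three bars per line and give relative exposure beside them. Wherever PIR3.5 kills, report IPA-3 against DMSO and describe its mechanism as open.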